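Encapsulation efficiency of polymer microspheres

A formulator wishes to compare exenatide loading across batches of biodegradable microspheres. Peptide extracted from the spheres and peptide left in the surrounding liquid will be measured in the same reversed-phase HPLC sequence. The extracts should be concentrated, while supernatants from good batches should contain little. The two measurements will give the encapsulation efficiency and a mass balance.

Residue from an extract could inflate the next supernatant's reading. A different acidic peptide reportedly carries over even through gradients reaching 98% acetonitrile, particularly when samples contain little protamine. For exenatide, this is grounds to run blanks after concentrated injections instead of trusting stronger elution.

If blanks show peptide, adding 75 µg/mL protamine to all standards, extracts and separated supernatants is worth testing, without presuming it beats needle washing. Keep it if carry-over becomes negligible with clear solutions, resolved peaks and good recovery. Start these batches unspiked, with a blank after each extract.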